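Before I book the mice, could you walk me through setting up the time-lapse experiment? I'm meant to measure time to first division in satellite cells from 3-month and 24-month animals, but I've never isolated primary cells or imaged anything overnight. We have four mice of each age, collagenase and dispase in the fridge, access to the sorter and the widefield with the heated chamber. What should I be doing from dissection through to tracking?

Process one young and one old mouse together on each of four days, so age isn't confounded with session. First, rehearse everything on a spare mouse.

Digestion itself starts activating the cells through p38 and JNK, so keep it short and identical for both ages. Mince the hindlimb muscles and shake at 37°C in collagenase (2 mg/ml for type A) and dispase II (3 mg/ml) for about 40 minutes, checking yield in rehearsal. Halfway, move released cells to ice and give the fragments fresh enzyme. Inhibiting both kinases improves survival, but I'd skip that here because it shifts first division and could mask an age difference. Pool, pass through a 20-gauge needle, filter at 40 µm and stain on ice. Sort live VCAM1-positive cells negative for CD31, CD45 and Sca1, using a 100 µm nozzle.

Plate about 3,000 cells per cm² on Matrigel in F-10 with 20% FBS and 2.5 ng/ml bFGF, saving some for Pax7 staining. Warm the chamber for several hours, confirm humidified 5% CO2, and fill spare wells with water against evaporation. Once cells attach, image 15 to 20 fields per mouse in 10x phase contrast every ten minutes, with autofocus. Book 96 hours, because first divisions typically take 36 to 60 hours, and old cells tend to lag.

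Track at least 100 cells per mouse in Fiji, blinded to age and timing from euthanasia. Record deaths, losses and undivided cells too, since dropping them biases the result. Plot cumulative division, and compare ages using mice as your replicates.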